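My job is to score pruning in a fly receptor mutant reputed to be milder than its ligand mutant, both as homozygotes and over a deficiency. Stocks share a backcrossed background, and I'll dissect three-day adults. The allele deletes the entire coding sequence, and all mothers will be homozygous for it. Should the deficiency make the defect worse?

Background differences would worry most people, but the backcrossing covers those. A mild "null" also makes me think of genes that go on working at low output and so disguise their importance. Draper Δ5 keeps making protein and spares most mushroom bodies, unlike the fully penetrant coding null.

For that to happen, something must encode the protein. Neither these flies nor their mothers have the sequence, so the deficiency has no remaining receptor to remove.

I expect the same defect in both genotypes, barring effects of neighbouring genes in the deficiency. I'll score them as planned beside wild type and the ligand mutant, and if the gap holds, move on to other candidate receptors.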